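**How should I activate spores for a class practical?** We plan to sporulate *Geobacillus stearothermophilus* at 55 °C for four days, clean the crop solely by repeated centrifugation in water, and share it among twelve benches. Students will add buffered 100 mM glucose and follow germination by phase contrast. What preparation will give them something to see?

**Best answer:** The customary choice is heating, and before heating anything biological, ask whether the function you need will withstand it. A delicate response can be destroyed in material that looks untouched.

For sugar-triggered germination in these spores, the known danger depends on earlier exposure to ethanol. Ethanol and heat each activate them, but ethanol followed by heat leaves germination at 5% or less. Yours will be cleaned in water alone, so heat will be their only activation, and without it they would stay unresponsive.

Go ahead as usual. Heat at 100 °C for 30 minutes, cool on ice, and incubate at 55 °C with and without glucose. Have students count dark and grey spores at zero and four hours.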